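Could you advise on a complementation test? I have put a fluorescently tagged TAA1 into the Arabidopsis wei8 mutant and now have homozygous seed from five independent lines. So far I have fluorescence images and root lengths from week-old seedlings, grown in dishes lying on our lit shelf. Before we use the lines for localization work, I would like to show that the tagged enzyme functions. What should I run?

Regrow the lines on vertical plates, giving them three days of darkness and then four of continuous light. On your flat, lit dishes, wei8 roots reach roughly normal length anyway, so an inactive fusion could pass. Upright and on this schedule, the mutant shows badly impaired gravitropism and degenerating meristems, much as you would expect of wei8 tar2. That gives your construct something to rescue.

Put wild type and untransformed wei8 beside the transgenics on every plate. Stratify for three days at 4°C, give two hours of light, and start the schedule at about 22°C. On day seven, photograph the roots in place and divide each one's downward base-to-tip distance by its length. Then stain with propidium iodide and count degenerated meristems by confocal microscopy. A working fusion should shift both measures toward wild type.

Look at untransformed wei8 first, because evidence for the orientation effect comes mainly from one laboratory's images. If it appears healthy, you cannot claim complementation. Vary orientation and lighting until the controls separate clearly.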